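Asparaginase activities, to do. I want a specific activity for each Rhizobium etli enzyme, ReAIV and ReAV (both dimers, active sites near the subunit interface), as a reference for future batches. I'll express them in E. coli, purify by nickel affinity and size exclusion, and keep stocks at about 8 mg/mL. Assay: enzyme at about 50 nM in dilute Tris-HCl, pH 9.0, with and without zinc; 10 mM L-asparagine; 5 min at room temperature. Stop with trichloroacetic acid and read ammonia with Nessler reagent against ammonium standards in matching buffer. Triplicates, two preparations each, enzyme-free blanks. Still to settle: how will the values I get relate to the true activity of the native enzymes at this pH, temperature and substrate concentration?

The stocks are diluted a few thousandfold, so dimer dissociation deserves consideration. Losing much activity would require a dissociation constant near or above tens of nanomolar, together with separation within minutes. Dimers that build their active sites around a substantial interface are usually tighter than that, and nothing here suggests otherwise. Constant specific activity over a few enzyme dilutions would confirm it.

A five-minute endpoint also averages over falling substrate. At 50 nM, every 100 turnovers per second consumes 1.5 mM asparagine, so a fast enzyme could use a considerable share. However, with a Michaelis constant of a few millimolar or less, even 40% conversion lowers the average rate by only roughly 10% or less. A shorter time point would show whether this matters, and samples must be diluted into the linear Nessler range.

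Finally, these enzymes use zinc, and purification could leave some sites unfilled. The paired zinc conditions address this, provided that the addition is low micromolar, since excess can inhibit. Matching standards and enzyme-free blanks already cover buffer effects on colour and background ammonia.

The values should therefore be good estimates of native activity under the stated conditions, perhaps slightly low, and suitable as batch references. They should be reported as micromoles of ammonia per minute per milligram, separately with and without zinc, along with the actual temperature. The asparagine solution should be adjusted to pH 9.0 beforehand so that the mixture has the stated pH.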